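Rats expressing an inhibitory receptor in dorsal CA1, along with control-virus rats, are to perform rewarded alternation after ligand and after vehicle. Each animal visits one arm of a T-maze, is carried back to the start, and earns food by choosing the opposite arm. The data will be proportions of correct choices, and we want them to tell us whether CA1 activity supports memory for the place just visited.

Accuracy reflects every cue that identifies the sampled arm. On a stationary maze, room location and arm surface agree, so weakened place memory can leave accuracy unchanged, even after wiping. Exposing the loss requires that the physical arm stop predicting reward. Hence, rotate between sample and choice, and reward the opposite room location. A constant half-turn would be learnable, so vary 90° and 180° unpredictably in both directions. The start must keep its room position, which requires a cross maze reblocked into a T. Novelty also causes errors, so give at least four drug-free rotation sessions before testing both versions under ligand and vehicle.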